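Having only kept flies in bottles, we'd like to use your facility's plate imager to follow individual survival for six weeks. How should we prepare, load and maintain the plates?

Plan on one fly per well, with transfers to fresh plates every Monday, Wednesday and Friday. Sealed wells collect condensation, which appears to kill some strains early and can mimic a lifespan difference. These are general starting values, so confirm the plate type, lid and lighting against the imager before ordering.

- Use 96-well plates with about 170 µL of your usual food per well, dispensed level and without bubbles or live yeast. Let surface moisture evaporate, store them wrapped at 4°C for up to a week, and warm them before use, since condensation traps flies.
- Collect adults over 24 hours from uncrowded bottles, let them mate for two days, and load under brief CO2. Keep plates on their sides until the flies wake. Aim for about 100 per sex and group, randomized across plates.
- Close the wells with clear film, cutting a cross over each one, and keep plates at 25°C and about 60% humidity on a 12:12 light cycle, with fans to even out the temperature.
- Image at least daily at the same time, using several frames to detect movement. Confirm deaths at transfer, preserve well positions and censor escapees.

Aspirate flies through the cuts at transfers to avoid anesthesia. Although 24- or 48-well plates are easier to handle, they don't prevent early deaths and may harm older flies. Males are simplest, as larvae from mated females churn the food and register as movement.

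Frequent changes may not restore full lifespan, so first run a six-week practice plate for each strain and sex alongside vials. Watch for droplets, wet or stuck flies, and drying in edge wells.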